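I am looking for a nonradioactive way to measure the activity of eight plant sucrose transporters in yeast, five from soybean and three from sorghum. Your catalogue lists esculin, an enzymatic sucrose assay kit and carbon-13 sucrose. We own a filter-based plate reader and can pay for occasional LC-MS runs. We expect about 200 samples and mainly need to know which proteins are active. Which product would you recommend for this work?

I would choose carbon-13 sucrose, because it can test all eight proteins with their natural substrate. Esculin suits your reader, but sorghum lacks the type I SUTs that transport it well, so active proteins could look negative.

To limit LC-MS costs, start with one batch of about 60 samples: eight transporters, empty vector and a positive control such as AtSUC2, in triplicate at two time points. Use an invertase-deficient strain such as SEY6210, so labelled sucrose is not split outside the cells. Try 1 mM substrate at pH 4 to 5 for 2 and 10 minutes at 30 °C, then filter, wash with ice-cold buffer and extract in 80% ethanol. Extracts can be frozen until your run.

The other products have narrower uses:

- Esculin is best for cheap follow-up work on any type I soybean transporters, provided you have filters near 365 nm excitation and 455 nm emission. Low-affinity SUT4 types can look inactive at the usual 1 mM, so try 8 mM at pH 5 for those. This may not work for every SUT4, so check against matched empty vector and confirm that sucrose competes.
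- The enzymatic kit is the fallback if LC-MS proves too expensive, but it can miss weak uptake and needs a blank without invertase to correct for cellular glucose.

Before calling a protein inactive, check its location with a GFP fusion, since SUT4 types in particular may not reach the plasma membrane.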